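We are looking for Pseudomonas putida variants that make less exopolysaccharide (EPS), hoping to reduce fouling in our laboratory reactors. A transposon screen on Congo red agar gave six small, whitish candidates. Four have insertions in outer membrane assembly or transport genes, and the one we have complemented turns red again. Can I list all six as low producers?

That list could include fragile strains with perfectly ordinary EPS. Screening concentrations of Congo red can inhibit bacteria whose outer membrane is faulty, and stunted colonies offer little to stain. Your complemented candidate may simply have regained its resistance.

Titer all six and the parent on the screening medium and on the same medium without dye, using triplicate tenfold dilutions. Express each titer on dye as a fraction of its dye-free titer. Wherever that fraction falls well below the parent's, disregard the Congo red color as evidence about EPS.

Rescreen every candidate with calcofluor white and, separately, trypan blue. Start at 50 and 20 µg/mL respectively, and go lower if growth is uneven. These doses and the limited evidence behind this warning come from another species, so establish that your parent binds each dye more strongly than a known nonproducer does.

Keep candidates that grow well yet stain weakly with both dyes, noting any Congo red sensitivity alongside. Those that survive poorly on Congo red but otherwise stain normally have no demonstrated EPS loss.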